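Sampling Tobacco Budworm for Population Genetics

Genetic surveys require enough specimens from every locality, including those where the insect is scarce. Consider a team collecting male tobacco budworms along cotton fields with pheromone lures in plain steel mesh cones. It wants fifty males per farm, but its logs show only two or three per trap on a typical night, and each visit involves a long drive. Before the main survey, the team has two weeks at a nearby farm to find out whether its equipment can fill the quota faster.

The two weeks are well spent testing brighter traps. Simply trapping for longer costs more journeys and leaves a possible weakness untouched. In the related corn earworm, night-flying males seem to locate traps by contrast with vegetation as well as by scent, and bare metal mesh performs poorly. A white cheesecloth covering improves that species' catch by an unpredictable amount, from modestly to severalfold. The evidence is narrow even for earworm, so a benefit for budworm in cotton must be checked before the survey relies on it.

1. Set aside several pairs of matching cones, and leave one of each pair bare.
2. Dress the other in white cheesecloth, using one piece around the cone and another around the collector so that it can still be emptied. Use the same cloth and layering throughout, and keep the mouth and funnel clear.
3. Center a budworm lure from a single lot in every mouth. Mount all traps at one height, conventionally 1 to 1.5 meters at the entrance, where plants will not screen them.
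4. Give each pair its own stretch of field edge. Count the catch every morning and exchange the two traps, continuing for an even number of nights so that neither benefits from the better spot.
5. Divide each count by that night's total for the pair, skipping empty pairs. This adjusts for changes in moth abundance.
6. Compare the average fractions and the actual numbers. A fraction of one half for the covered trap means no benefit, whereas two thirds corresponds to a doubling.

Adopt the covering if it wins consistently across pairs, and replace it as dust dulls it. To choose among fabrics, photograph them together in the same light and favor the brightest in grayscale, remembering that a camera only approximates moth vision. Schedule the survey cautiously, since an advantage over a neighboring trap may not carry over fully to a solitary one.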